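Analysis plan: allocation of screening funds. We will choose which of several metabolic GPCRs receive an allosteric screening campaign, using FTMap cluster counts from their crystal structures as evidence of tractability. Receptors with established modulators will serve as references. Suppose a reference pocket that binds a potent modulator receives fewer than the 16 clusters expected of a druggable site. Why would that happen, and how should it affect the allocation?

Expected behavior. Such a result is a recognized feature of GPCR mapping. A sizeable minority of real allosteric pockets, intrahelical and intracellular alike, miss the soluble-protein threshold, with main hot spots as small as about ten clusters. Funding by that threshold would turn away tractable receptors.

Explanation. The reason is unsettled. A limited supply of probes may be divided among rival sites and neighboring hot spots. Alternatively, few probe types may fit certain pockets when the structure is rigid and lacks water. In the latter case, ranking could overlook those pockets as well.

Reference check. We will delete each reference modulator and map its receptor alongside a druggable soluble control. If the control is under 16, we will examine our setup. If the reference pocket alone is under 16, we will conclude that the cutoff is unsafe, but this cannot distinguish the two explanations. A reference that passes will not restore the cutoff, since another structure of the same pocket can fail. Should both programs used below place a reference pocket outside the top three, we will supplement them with another method.

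Candidate selection.

1. Run FTMap and FTSite on every receptor's seven-helix domain.
2. Within each structure, select pockets containing hot spots 0 to 2 or corresponding to the three leading FTSite sites.
3. For every pocket, aggregate hot spots whose centers are less than 5 Å apart, rerank, and select additional top-three pockets. Aggregation assists at some known sites and remains unvalidated for discovery.
4. Include other pockets attaining 16, then strike out orthosteric and lipid sites.

Allocation. Known interior sites usually achieve these ranks, mainly on the evidence of modulator-bound crystals. Whether ranking admits more false positives than the cutoff is unknown, so we will release funds in stages. Every receptor with a selected pocket will be eligible for a pilot experiment, whatever its count, and full campaigns will go to those whose pockets are confirmed.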